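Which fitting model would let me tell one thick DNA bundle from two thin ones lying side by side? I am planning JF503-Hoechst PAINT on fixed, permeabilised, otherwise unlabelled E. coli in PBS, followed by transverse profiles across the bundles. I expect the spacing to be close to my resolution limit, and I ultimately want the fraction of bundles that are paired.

The detail that matters is the PBS, which costs photons and can blur close pairs into single peaks before any fitting begins. Tris with cysteamine (MEA) brightens this probe and cuts localisation uncertainty by about a third, without appreciably shortening binding events. Prepare 100 mM Tris, 100 mM MEA and 10 mM NaCl fresh, then adjust to pH 8.0. Simply adding MEA to PBS may not work, as pH, salt or Tris could explain the improvement. Acquire in the complete buffer, then compare one-peak and two-peak fits.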